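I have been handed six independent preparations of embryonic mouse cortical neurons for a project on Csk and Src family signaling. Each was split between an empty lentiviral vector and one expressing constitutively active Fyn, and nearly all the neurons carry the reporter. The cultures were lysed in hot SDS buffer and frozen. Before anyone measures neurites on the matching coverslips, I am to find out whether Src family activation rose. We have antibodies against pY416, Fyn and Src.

First I need to decide whether whole lysates can answer this. They can mislead after Csk knockdown, because Csk acts mainly at the plasma membrane, and unaffected kinase elsewhere probably dilutes the local response. For that experiment I would want live cultures, so that I could biotinylate the surface, lyse without SDS, and compare pY416 in a streptavidin pull-down with its input.

These neurons, though, express constitutively active Fyn. It does not depend on a local release from Csk, so activation should be cell-wide. A pull-down and its input would both rise, and their ratio might stay flat. The lysates in the freezer are the right material, and I will blot them as usual.

1. I will measure protein with an assay compatible with the lysis buffer, so that I can match the loads.
2. I will run a dilution series of one active Fyn sample and its control. This deserves the most care, because a saturated band would understate the increase.
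3. I will boil equal amounts in reducing sample buffer for five minutes, run each pair side by side, and stain the membrane for total protein after transfer.
4. I will block in BSA and probe for pY416, then probe matching blots for total Fyn and Src to confirm expression.
5. I will divide pY416 by total protein in each lane, and divide each active Fyn value by its paired vector value.
6. I will test the six log fold changes against zero with a one-sample t test, counting each preparation once, and report the geometric mean with its confidence interval.

I will show total Fyn alongside, since the construct adds kinase as well as activity. The pY416 antibody cannot tell Src from Fyn, so I will describe any increase as a rise in active Src family kinase.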